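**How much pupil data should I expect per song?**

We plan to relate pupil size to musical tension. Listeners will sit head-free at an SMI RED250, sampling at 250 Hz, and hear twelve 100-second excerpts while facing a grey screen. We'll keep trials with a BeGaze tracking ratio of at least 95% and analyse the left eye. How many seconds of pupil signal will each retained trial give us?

**Best answer**

Your estimate would rest on a quality score, so ask what that score counts as failure. When software excuses one kind of gap as normal, and never checks whether the gap is of a plausible length, real failures can collect in the excused category. The score stays high while the data disappear.

Here the excused category is blinking. If a listener sways and the camera loses the left pupil, that whole stretch may be called a blink. You would assume at least 95 seconds, and could end up correlating the music with an interpolated line.

In fact, your cutoff guarantees no minimum. SMI's ratio doesn't count blink time as lost, and its blink detector apparently has no maximum duration. Clean trials may fall short only by ordinary blinking, but one rated 98% can lack over a third of one eye's data. The typical shortfall isn't established.

To get your number, export the raw diameters and event labels. Before interpolating, count left-eye samples with a positive diameter and no blink label, and divide by 250. Find each trial's longest blink too, and start by excluding trials with one over 5,000 ms. Check total coverage in the rest, since short gaps add up. Then trim 100 ms from both sides of each blink and recount to get usable seconds.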